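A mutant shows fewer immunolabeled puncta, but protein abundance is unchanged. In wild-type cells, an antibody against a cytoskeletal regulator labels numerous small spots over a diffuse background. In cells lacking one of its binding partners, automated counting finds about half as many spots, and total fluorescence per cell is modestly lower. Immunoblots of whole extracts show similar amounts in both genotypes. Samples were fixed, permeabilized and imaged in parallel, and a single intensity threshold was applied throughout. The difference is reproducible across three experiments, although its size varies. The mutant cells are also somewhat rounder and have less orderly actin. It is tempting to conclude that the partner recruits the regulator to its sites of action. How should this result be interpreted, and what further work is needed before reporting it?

The result shows that fewer spots exceed the threshold in the mutant, which does not yet establish recruitment. A modest dimming can halve a thresholded count, and a blot says nothing about distribution. Consider these explanations in order.

1. The spots may be dimmer or out of focus in rounder cells. Collect whole-cell z-stacks, detect spots by local contrast, and compare intensity distributions across several thresholds. Normalize counts to cell area or volume. Start by reanalyzing the existing images, as this is quickest.
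2. Disordered actin may provide fewer sites. Co-stain with an independent marker of those structures and measure the regulator within them. Fewer sites with normal labeling indicate a structural defect, whereas less regulator per site supports recruitment. Comparing equally spread cells helps control for shape. Check actin in live cells too, since a mutant may simply fix less well.
3. Soluble or peripherally bound regulator may be extracted by detergent even after aldehyde fixation, explaining lower fluorescence despite an unchanged blot. This is compatible with failed recruitment, but also with correctly placed protein that washes out more easily. Compare gentler permeabilization, and since that alone may not retain it, try a crosslinker such as MBS before and during fixation. The benefit depends on the protein, so stain both genotypes with and without it. Blot soluble and cytoskeletal fractions too, though resisting detergent in an extract does not guarantee retention during staining.
4. Losing the partner may alter epitope accessibility. Check with a second antibody or live imaging of a tagged regulator at endogenous levels.

Before reporting, confirm that the puncta disappear when the regulator is depleted and recover when the partner is restored to the mutant. Analyze blind and show each experiment's effect, using experiments as the replicates. Some variation in effect size is normal.

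A strong recruitment claim needs more, ideally failure of a binding-defective partner to rescue, or loss of the regulator after acute partner depletion, before actin changes. Without that, report that loss of the partner reduces detectable puncta without measurably changing total protein.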